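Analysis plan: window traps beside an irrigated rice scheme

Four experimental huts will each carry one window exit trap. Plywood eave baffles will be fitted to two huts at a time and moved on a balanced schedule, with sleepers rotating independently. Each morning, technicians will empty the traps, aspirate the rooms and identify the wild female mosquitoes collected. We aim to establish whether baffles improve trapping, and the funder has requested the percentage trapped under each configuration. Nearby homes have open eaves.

The primary outcome will be trap catch per hut-night. Baffles may hinder entry as well as escape, so the percentage trapped could gain some 20 points through a lower room count alone.

1. We will tabulate trap count T, room count R and T+R by configuration, separately for anophelines and culicines.
2. Count models allowing for hut, sleeper and date will give baffled-to-open ratios for each, with 95% confidence intervals.
3. We will explain any change in the pooled share, T/(T+R), using the identity that its odds ratio equals the trap ratio divided by the room ratio.
4. If R falls while T is similar or lower, we will report fewer mosquitoes in the room and no demonstrated gain in capture. A reduced total will suggest restricted entry, which we do not measure directly. Diversion will be called plausible if T rises and the total holds or grows.

Expected household performance will come from open eaves, excluding uncounted escapees. Because evidence on baffles is limited and differs between laboratories, the analyst must check which pattern holds here before proposing a mechanism.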